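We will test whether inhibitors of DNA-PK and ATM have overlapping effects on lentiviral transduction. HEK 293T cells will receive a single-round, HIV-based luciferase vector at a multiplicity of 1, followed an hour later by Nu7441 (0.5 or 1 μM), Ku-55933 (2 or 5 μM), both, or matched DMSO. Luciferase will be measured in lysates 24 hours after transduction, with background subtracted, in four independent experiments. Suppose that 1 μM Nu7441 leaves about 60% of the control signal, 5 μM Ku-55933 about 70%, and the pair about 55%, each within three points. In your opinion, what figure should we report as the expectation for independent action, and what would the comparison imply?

Your signal passes from vector RNA to DNA, then to a repaired provirus and finally to luciferase in surviving cells. Adding the drugs after an hour largely spares entry, but two later diversions deserve thought.

Toxicity could remove cells or reduce translation. These doses are usually tolerated for a day without added DNA damage, however, and extra toxicity from the pair would push its signal below the independent expectation, opposite to your result. Normalising to lysate protein would check for cell loss.

Some DNA also remains unintegrated and can express luciferase, creating a floor that the drugs might not lower. That floor would need to be about half the control signal to reconcile your numbers with independence. Unintegrated DNA generally expresses poorly, so this is unlikely, although an integrase-defective vector would measure it.

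Report 42% of control as the Bliss expectation (0.60 × 0.70), or roughly 38–46% at the extremes of your errors. The observed 55% is about 13 points higher, meaning 45% inhibition against an expected 58%. The effects are therefore less than independent, with Ku-55933 adding little to Nu7441. This supports overlapping roles for ATM and DNA-PK in transduction, without by itself identifying the shared step.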